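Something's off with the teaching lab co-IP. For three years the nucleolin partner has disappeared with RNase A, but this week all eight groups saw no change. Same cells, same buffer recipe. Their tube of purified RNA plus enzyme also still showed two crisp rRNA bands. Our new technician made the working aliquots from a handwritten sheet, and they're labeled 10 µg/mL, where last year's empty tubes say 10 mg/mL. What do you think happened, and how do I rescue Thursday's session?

The RNase aliquots are almost certainly too dilute, most likely because a handwritten "mg" was read as "µg". That makes them a thousand times weaker, so a 1:100 addition would give 0.1 µg/mL instead of 100 µg/mL. The intact rRNA shows that digestion failed, which explains why the partner stayed put for all eight groups.

Ask the technician to walk you through the preparation, since even very dilute RNase A often nicks purified RNA. Perfectly crisp bands leave open a further dilution, the wrong tube or a bad source stock.

For Thursday, make fresh RNase A at 10 mg/mL in 10 mM Tris pH 7.5 with 15 mM NaCl, or borrow a ready-made DNase-free solution. The RNase A supplied with a plasmid or genomic DNA kit will do if it hasn't been added to the buffer, but check the label, as some are 100 mg/mL.

Test it beforehand with three tubes of about 1 µg of RNA, containing no enzyme, this week's aliquot or the new stock. Use the class dilution and incubation, then run a gel. The rRNA bands should vanish with the new stock. If they survive, switch to enzyme from another source and remake the reaction buffer. If time allows, run one co-IP pair yourself by Wednesday, which also gives you backup eluates and a blot to show.

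If the students can't repeat the whole experiment, prepare washed IP beads for them to split, digest for 15 to 30 minutes at room temperature, wash and elute. Show them this week's results too, and let them diagnose the failure, because their control did exactly its job.

Afterward, discard the weak aliquots and replace the sheet with a typed recipe that spells out "10 milligrams in 1 milliliter", with a quick gel test for each new batch.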